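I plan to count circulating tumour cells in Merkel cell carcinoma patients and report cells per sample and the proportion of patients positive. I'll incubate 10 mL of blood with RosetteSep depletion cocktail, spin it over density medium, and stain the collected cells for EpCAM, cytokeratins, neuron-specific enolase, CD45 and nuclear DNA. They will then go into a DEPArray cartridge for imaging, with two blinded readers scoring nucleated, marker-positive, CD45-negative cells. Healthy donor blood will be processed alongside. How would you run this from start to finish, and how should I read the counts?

Read the counts as minimum numbers, and a zero as "none detected". This workflow will probably lose enough cells to make some positive patients appear negative, so measure recovery first.

Spike donor blood with about 10, 50 and 200 prelabelled Merkel cell carcinoma cells, in replicate, and run the whole procedure. Use those runs and unspiked donors to fix scoring rules and a positivity threshold. Process patient blood within a few hours, incubating with cocktail for about 20 minutes, diluting, and spinning with the brake off. Collect the interface generously, stain surface markers, then fix, permeabilise and stain the intracellular targets and DNA. Use low-binding tubes, minimise transfers, and stay within the cartridge's cell capacity. Have both readers score independently, allowing for dot-like cytokeratin.

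Losses matter here because they multiply. As a rough illustration, keeping 60% through enrichment, 70% through staining and 70% through loading leaves about 30%. A tube containing three tumour cells would then read zero about a third of the time, whereas one containing fifty would almost always be positive. Patients often have only a few cells per tube, so both your endpoints will be pushed down. Healthy donors reveal false positives but cannot show this loss.

Report raw cells detected per 10 mL and the proportion of patients with detectable cells, alongside measured recovery. Avoid scaling up individual counts, since patient cells may be more fragile than cultured ones.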